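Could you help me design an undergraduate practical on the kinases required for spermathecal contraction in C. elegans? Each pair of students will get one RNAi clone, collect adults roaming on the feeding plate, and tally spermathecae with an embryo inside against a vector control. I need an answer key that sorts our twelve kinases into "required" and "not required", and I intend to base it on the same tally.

Your "not required" column would rest entirely on worms that were moving freely. Such a tally passes gpb-2 RNAi as normal, although roughly half its transits fail once worms are immobilized. You needn't settle whether lost body movement or the mount is responsible to fix the key. Before term, film ovulations in immobilized young adults for each kinase with a normal tally, and compare the failure fraction with controls mounted the same way. Let students nominate kinases from high tallies, and make "unresolved" the correct answer for any normal-looking kinase you haven't filmed.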